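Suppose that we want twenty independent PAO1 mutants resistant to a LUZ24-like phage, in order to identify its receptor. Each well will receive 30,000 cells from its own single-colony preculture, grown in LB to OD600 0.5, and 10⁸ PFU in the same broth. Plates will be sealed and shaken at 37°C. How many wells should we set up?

Sibling mutants are the usual concern, but separate precultures take care of that. The calculation rests on something else, namely that growth marks a mutant. When conditions leave ordinary cells with little of the target that a killing agent needs, they can survive and outnumber the mutants. Here, exponential cells in LB carry little of the receptor polysaccharide Psl, which is probably why killing can be weak. Every well might grow, and counting wells would greatly overstate the supply of mutants.

The medium can decide whether mutants are selectable, although laboratories report mixed results, so test it before fixing the replicates. Follow 10⁵ CFU/mL for 24 hours, with and without phage at MOI 1, in LB and in MOPS minimal medium with 20 mM acetate, calcium and iron. Choose one that visibly clears, probably the latter. At a mutant frequency near 3 × 10⁻⁵, 90 wells should then give roughly fifty positives. Allow 36–48 hours in minimal medium, and keep the chosen medium for precultures, selection, three streakings and retesting.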